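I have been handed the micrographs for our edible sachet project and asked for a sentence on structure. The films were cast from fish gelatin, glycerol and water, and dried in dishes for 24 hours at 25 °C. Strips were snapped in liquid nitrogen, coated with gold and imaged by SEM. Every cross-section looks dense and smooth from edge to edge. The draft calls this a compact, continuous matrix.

Could these fractures be hiding a layer? That happens when a wax emulsion dries slowly. Wax can collect at both faces and still look continuous with the protein, because SEM mainly records relief. Such films need lipid-stained sections and a look at each surface.

Ours contain only gelatin, glycerol and water, so there is no lipid to separate, and the ordinary reading holds. I will choose a representative field, add a scale bar and write, "Cross-sections showed a compact, continuous matrix without visible pores."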